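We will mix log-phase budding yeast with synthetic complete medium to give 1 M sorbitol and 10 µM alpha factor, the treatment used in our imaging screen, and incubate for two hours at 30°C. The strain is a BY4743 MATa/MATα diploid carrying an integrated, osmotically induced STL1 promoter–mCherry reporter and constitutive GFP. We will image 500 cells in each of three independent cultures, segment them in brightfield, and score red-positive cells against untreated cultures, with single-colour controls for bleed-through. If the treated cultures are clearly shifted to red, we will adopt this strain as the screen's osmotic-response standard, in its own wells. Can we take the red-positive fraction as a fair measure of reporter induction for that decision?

The decision requires that red signal reflect osmotic induction of STL1 and that the response be visible at two hours.

The first point to check is the alpha factor. A MATa/MATα diploid represses the pheromone receptor and other mating components, so it will neither arrest nor form shmoos. However, STL1 is induced through the Hog1 pathway, which works in diploids and needs no pheromone. Because the strain will serve only as an osmotic standard in its own wells, its insensitivity to alpha factor does not affect the decision.

Next comes timing. A final concentration of 1 M sorbitol is a strong but tolerable stimulus. Transcription is transient and may be delayed by the initial shock, but mCherry matures over tens of minutes and is stable. Two hours should allow it to accumulate, with too few divisions to dilute it away.

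Osmotic shrinkage could brighten cells without induction. Volume should largely recover through glycerol accumulation well before imaging, however, and concentrating the very low basal signal would hardly mimic strong STL1 induction. Leakage of GFP into the red channel is covered by the single-colour controls, and autofluorescence by the untreated cultures. Brightfield segmentation also avoids selecting cells by their reporter brightness.

Finally, 500 cells give a sampling error of about two percentage points at most per culture, and three independent cultures will show reproducibility. The positive fraction measures how many cells respond rather than how strongly, which is sufficient for a decision based on a clear shift.

The red-positive fraction is therefore a fair measure for this purpose. The experiment should proceed as planned, and the strain can be adopted if the treated cultures are clearly shifted to red.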